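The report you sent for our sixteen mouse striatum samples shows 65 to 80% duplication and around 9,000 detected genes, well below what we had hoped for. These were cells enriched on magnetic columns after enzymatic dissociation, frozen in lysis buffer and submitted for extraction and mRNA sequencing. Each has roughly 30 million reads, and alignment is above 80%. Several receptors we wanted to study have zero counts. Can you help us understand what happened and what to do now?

The likeliest explanation is that too little RNA went into the libraries, so a small number of molecules was amplified and sequenced repeatedly. That fits high duplication with few genes despite good alignment. We would normally expect roughly 13,000 or more genes, so the zeros do not show that your receptors are absent, and deeper sequencing is unlikely to recover them.

There are three causes to consider, in this order:

1. Too few cells were recovered. Striatum is small, and adult neurons in particular survive dissociation poorly. Yields vary widely between labs, but even a whole brain may give only tens of thousands of neurons. Low cell counts and RNA yields below the kit's minimum would confirm this. The fix is a low-input method such as SMART-Seq.
2. The RNA was degraded, leaving little for poly(A) capture. Look for RIN values below about 7 and strong 3' coverage bias. A random-primed, low-input total RNA kit handles this better.
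3. Material was lost or overamplified during library preparation. If the RNA was plentiful and intact, this becomes the main suspect, and the libraries should be remade.

The quickest way to separate these is for us to review the yields, RNA traces, kit input and PCR cycle numbers, and check whether any RNA remains. Please send your cell counts, viability, target cell type and receptor list. Marker genes in the existing data will also show whether the intended cells were enriched. For example, medium spiny neurons should have abundant Ppp1r1b, Drd1 and Drd2. If you isolated adult neurons by depletion, we should also check for endothelium (Cldn5, Pecam1) and oligodendrocytes (Mog). The antibody cocktail works well in some labs but can let these cells through, diluting neuronal transcripts.

If RNA remains, I would remake two or three libraries with the appropriate kit and test the receptors by qPCR, using whole striatum as a positive control, before committing all sixteen. Otherwise, pilot a fresh preparation, aiming for at least 50,000 viable cells lysed immediately, which may require pooling. If endothelium contaminated your neurons, try about 10 µl of CD31 MicroBeads with the anti-biotin beads. For oligodendrocytes, try anti-O4 depletion beforehand, and recheck markers and yield either way. If neuronal recovery stays poor, sorted nuclei or RiboTag avoid the need for intact cells. For just a few receptors, RNAscope is more direct.

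The current data can still support exploratory comparisons of well-expressed genes, provided quality is similar across groups. Keep the duplicates unless the libraries have UMIs, because removing them distorts the counts.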